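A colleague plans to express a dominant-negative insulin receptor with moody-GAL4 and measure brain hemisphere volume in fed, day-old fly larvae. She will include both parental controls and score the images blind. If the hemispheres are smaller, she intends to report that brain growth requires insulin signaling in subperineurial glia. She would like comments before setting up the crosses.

The proposed claim is too narrow. At this age, moody-GAL4 marks nearly half of the hemisphere's neuropil glia along with most subperineurial glia, and parental controls cannot distinguish their contributions. Add a nuclear reporter cross, reared identically and stained for Repo. In about ten hemispheres, identify glia by position and shape alone, then tally the labeled share of each subtype and the subperineurial share of labeled cells. That gives the list of candidates. Go ahead with the crosses, but assign any growth defect jointly to all the substantially labeled populations.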